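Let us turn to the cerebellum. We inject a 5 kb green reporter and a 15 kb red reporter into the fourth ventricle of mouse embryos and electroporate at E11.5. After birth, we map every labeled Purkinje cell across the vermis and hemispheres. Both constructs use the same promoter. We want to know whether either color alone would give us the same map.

You should expect the maps to differ, and the cerebral cortex shows why. There, you might guess that a big plasmid dilutes out and marks only early, deep neurons. It actually favors late, superficial ones, while the small plasmid adds a deeper, older fringe. Tissue seems to behave like a gel, letting small, supercoiled DNA run farther from the ventricle.

So ask which cells lie nearest the ventricle, then follow their migration. Purkinje cells end up in a monolayer, so the separation appears across territories. Expect green-only cells to concentrate in the posterior vermis, where the progenitor zone is thicker.

If you want one shared map, match the lengths and check supercoiling by running the DNA uncut. If you want staggered populations, keep the lengths apart. Using 0.8 µg/µL green and 2.4 µg/µL red balances copies, but the difference in reach remains.

Nobody should treat this inferred mechanism as settled. Compare green-only fractions between territories within each animal, trade the fluorophores, and check that equally sized plasmids give matching maps.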